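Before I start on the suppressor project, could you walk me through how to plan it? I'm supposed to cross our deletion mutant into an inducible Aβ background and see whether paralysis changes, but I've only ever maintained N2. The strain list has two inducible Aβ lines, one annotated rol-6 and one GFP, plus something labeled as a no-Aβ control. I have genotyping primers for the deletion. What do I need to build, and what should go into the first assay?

Pick one Aβ line and keep its marker throughout. Rollers (rol-6) tend to paralyze later than intestinal GFP lines with the same Aβ construct, so mixing them could mimic or hide suppression. Choose whichever matches the no-Aβ control. That is probably the roller, if they are CL4176 and CL802, but check the genotypes. These strains usually depend on smg-1(ts) for induction, so you have three loci to follow.

1. Check which chromosome carries your deletion. If it is near smg-1 on chromosome I or the transgene, you will need to screen more progeny. Keep Aβ stocks at 16°C.
2. Cross N2 males to the deletion strain, then cross the sons to Aβ hermaphrodites, using about ten males to three hermaphrodites. Single the offspring, let them lay, and keep those carrying the deletion by PCR, which also proves they are cross progeny.
3. Single marked F2s and identify homozygotes for the deletion by PCR, the transgene by uniformly marked progeny, and smg-1 by sequencing. Only one in 64 F2s has all three if unlinked, so fix them over two generations.
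4. Keep two independent deletion lines and sibling lines that are wild type for your gene, which are your best controls. Cross the deletion into the no-Aβ strain too, and freeze everything. Allow six to eight weeks.

The first assay should contain Aβ with and without the deletion, no-Aβ with and without it, and the original Aβ parent. Do a two-hour egg lay, grow for about 48 hours at 16°C, and shift L3s to 25°C. Use three coded plates of 30 to 40 worms per strain. Score every two hours from about 18 hours (nearer 12 if you chose the GFP line) until the Aβ animals have paralyzed, counting those that move only their heads when prodded. Repeat on three separate days.

Match by stage if the deletion slows growth, because younger animals can look protected. While the crosses are going, practice the assay on the parent so you know its timing and can schedule the upshift around your sleep.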